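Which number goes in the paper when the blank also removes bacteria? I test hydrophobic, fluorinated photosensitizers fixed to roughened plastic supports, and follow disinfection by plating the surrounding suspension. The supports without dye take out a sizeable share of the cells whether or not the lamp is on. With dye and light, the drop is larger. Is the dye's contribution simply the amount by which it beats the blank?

Measure what the dyed support removes in darkness, because that is the background belonging to your working surface. Dye covers the plastic that cells would otherwise touch. Although people often expect hydrophobic films to catch more bacteria, a fluorinated one can nearly eliminate the loss seen on rough plastic. Deducting the blank then discards real killing. A blank that halves the count would wrongly cost you 0.3 log.

Use at least three matched replicates of each support, both illuminated and dark, and express every result as log10(initial / final). Work out how much extra reduction light produces with the dye, and deduct only the extra reduction it produces with the blank. This treats the losses as independent.

Your blank behaves alike either way, so that deduction is about zero. If the dark dyed support also removes next to nothing, report the full drop as photosensitized, with the blank alongside.

Reduced sticking has only narrow evidence behind it. Should your dark loss prove large, detach and plate the adhering cells and compare total survivors.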